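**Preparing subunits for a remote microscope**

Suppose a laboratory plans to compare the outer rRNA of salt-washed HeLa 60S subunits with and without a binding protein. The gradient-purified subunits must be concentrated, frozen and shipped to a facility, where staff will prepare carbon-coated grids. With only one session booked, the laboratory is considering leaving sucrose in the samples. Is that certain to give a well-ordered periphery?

Most people would first remove as much sucrose as possible to improve contrast. However, frozen 60S subunits prepared with little sucrose can aggregate and lose peripheral rRNA order, even on continuous carbon. The map may still reach about 2 Å, because global resolution mostly reflects the rigid core. Disorder from preparation can then pass for biology.

Retaining sucrose is the right starting choice, but no, it is not certain to work. It gives less aggregation, more uniform ice and a better-ordered periphery in salt-washed HeLa 60S, though the evidence is limited and the amounts may not be optimal. It may keep particles from the air–water interface, or it may protect them during concentration or freezing. Since the stage that needs it is unknown, it is kept throughout:

1. Dilute the gradient fractions, which contain 500 mM KCl, sixfold in 20 mM HEPES pH 7.5, 10 mM KCl, 2 mM MgCl₂, 2 mM DTT and 8.56% sucrose. This leaves about 12% sucrose.
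2. Concentrate on a 10 kDa centrifugal filter and snap-freeze for shipping.
3. At the facility, dilute to 200 nM subunits and 1.2% sucrose using 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT.
4. Apply 4 µL to glow-discharged holey grids bearing 2 nm continuous carbon. Wait 40 seconds at 4 °C and 85% humidity, blot for 2 seconds and plunge.

The remaining contrast permits resolution better than 2 Å. The expansion segments and L1 stalk should still be expected to look weaker than the core.

Because this project depends on peripheral density, the laboratory should also prepare part of the same pool by its usual method. It can then compare aggregation on duplicate grids, and maps at equal particle numbers filtered to about 6 Å. Restored density points to preparation, while unchanged density does not prove biological disorder. For the binding comparison itself, it should retain the same sucrose levels in both samples.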